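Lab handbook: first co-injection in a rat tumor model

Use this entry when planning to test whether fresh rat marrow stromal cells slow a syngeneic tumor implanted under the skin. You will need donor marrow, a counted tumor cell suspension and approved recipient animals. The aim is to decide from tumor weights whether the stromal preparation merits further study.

1. Begin at 0.1 stromal cells per tumor cell, because extra stroma can obscure suppression. In mouse B16 melanoma, 0.1 reduces growth, 1 reduces it slightly, and 2 roughly matches controls.
2. Include the same preparation at 2, plus tumor-only animals. Outcomes vary between labs and the pattern is not established in rats, so it needs checking.
3. Keep tumor cell numbers identical, so only stroma varies.
4. Weigh tumors at about two weeks. The pattern holds if 0.1 beats both other groups.
5. When a high ratio does nothing, try less stroma before rejecting the preparation.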